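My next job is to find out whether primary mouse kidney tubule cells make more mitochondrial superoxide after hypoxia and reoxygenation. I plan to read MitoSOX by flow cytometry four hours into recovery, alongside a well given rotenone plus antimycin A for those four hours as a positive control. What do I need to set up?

That control needs testing first. In some renal carcinoma lines, 4–6 hours of these inhibitors hardly lifts MitoSOX unless glucose is absent. Then the rise is large, though starvation alone does little. Labs get differing results, and my primary cells may behave differently, but a flat control could make me abandon a working assay.

I'll compare vehicle and inhibitors for four hours, each with and without glucose, judging live-cell medians within each medium. If normal medium gives a clear shift, I'll keep it. If only glucose-free medium does, my control goes there.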